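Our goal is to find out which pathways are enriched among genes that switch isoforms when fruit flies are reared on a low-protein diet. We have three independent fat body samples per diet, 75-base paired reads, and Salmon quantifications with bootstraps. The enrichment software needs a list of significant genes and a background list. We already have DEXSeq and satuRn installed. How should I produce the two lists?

Short reads often fit several isoforms, making estimated transcript counts more variable than ordinary counts. Ignoring this can fill a DEXSeq gene list with several times the stated rate of false discoveries, and your pathway analysis would inherit them.

Import with catchSalmon and take `catch$counts / catch$annotation$Overdispersion`. Make a DGEList with gene identifiers, then filter with filterByExpr and normalize with normLibSizes. In edgeR 4.6 onward, fit with glmQLFit and test the diet coefficient with diffSplice. Select genes at 5% FDR from topSplice, using F-tests to catch shifts across several isoforms. Your background is every gene that diffSplice tested.

The same divided values improve limma and DEXSeq's gene-level tests, though they hardly help DRIMSeq. If you try satuRn, supply undivided estimates, because dividing makes its ranking less trustworthy. Expect it to find too little for enrichment with three samples per diet.

Not every lab sees these patterns. Before interpreting pathways, make sure that division increased the prior degrees of freedom and that the F-test P-values are flat beyond a peak near zero.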